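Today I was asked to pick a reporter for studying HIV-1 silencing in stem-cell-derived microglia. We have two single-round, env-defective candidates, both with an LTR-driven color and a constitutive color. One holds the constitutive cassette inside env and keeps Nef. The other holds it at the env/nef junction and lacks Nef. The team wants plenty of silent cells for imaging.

Most people would grab whichever gives more silent cells, especially if it preserves Nef. But a promoter cassette lodged between the tat/rev exons can cut Tat and Rev production, and I'd be imaging an artifact. I'll favor the junction version, whose cassette follows both second exons, and do without Nef. Adding more vector lowers the silent proportion, so I'll compare dilutions yielding equal total infection. Other groups' findings differ, and microglia may too, so I'll measure each candidate's spliced tat/rev RNA against its parent's before committing.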